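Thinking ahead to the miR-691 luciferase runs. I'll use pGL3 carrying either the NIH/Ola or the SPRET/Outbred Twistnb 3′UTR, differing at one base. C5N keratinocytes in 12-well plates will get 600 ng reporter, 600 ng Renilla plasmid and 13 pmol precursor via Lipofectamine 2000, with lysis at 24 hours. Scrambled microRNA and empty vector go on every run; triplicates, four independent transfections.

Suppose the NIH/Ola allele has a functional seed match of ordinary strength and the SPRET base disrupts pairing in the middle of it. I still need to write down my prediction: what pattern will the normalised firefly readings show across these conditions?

A mismatch in the middle of the seed usually removes most or all of a site's activity, so only NIH/Ola should respond appreciably. Could the dose or harvest time hide that? With roughly 1 mL per well, 13 pmol is about 13 nM, a normal working concentration that should repress a matched site without making a broken seed behave like an intact one. Reporter and precursor arrive together, and firefly luciferase turns over within hours, so 24 hours is enough for the difference to develop. Neither setting needs changing.

I'll divide firefly by Renilla, then express each construct relative to its own scrambled control, which removes any baseline difference between alleles. The comparison is the allele-by-microRNA interaction, with the four transfections as replicates.

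My prediction is that, with scrambled set to 1, miR-691 will lower the NIH/Ola reporter to roughly 0.6–0.8. The SPRET reporter will stay at roughly 0.9–1.0, and the empty vector will remain near 1.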